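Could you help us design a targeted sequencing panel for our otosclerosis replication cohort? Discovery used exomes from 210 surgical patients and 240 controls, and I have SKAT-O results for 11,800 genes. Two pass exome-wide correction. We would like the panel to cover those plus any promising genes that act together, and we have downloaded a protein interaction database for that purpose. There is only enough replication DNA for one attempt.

I would nominate genes with HotNet2. Your panel's quality depends mostly on which genes start with heat, since both its discoveries and its mistakes come largely from that set.

First, apply Benjamini–Hochberg correction across all 11,800 tests and select network genes with a false discovery rate (FDR) under 0.5. Should that give fewer than 20, which is likely, select the 20 strongest network genes instead. Enter −log p for these and zero for every other gene.

An FDR of 0.05 would omit the near misses you hope to replicate and might leave too few genes to run. A top 50 or 100 could fill over half your panel with irrelevant genes. The elbow of a local FDR curve is too unstable to substitute.

Next, compare all four δ settings, noting recurring genes and reviewing their variant evidence. Include your two hits even if they are isolated.

Expect some candidates to fail replication. The rule comes from simulations with well-connected causal genes, so before committing DNA, see whether scrambled case labels yield similar subnetworks through the full pipeline.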